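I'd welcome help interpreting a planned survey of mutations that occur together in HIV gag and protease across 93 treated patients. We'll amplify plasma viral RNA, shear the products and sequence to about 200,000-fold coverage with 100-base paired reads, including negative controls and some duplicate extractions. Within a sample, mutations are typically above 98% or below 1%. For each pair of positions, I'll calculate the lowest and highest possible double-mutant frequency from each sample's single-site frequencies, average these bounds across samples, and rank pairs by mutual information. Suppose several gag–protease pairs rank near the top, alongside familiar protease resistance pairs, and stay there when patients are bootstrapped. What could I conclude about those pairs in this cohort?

A false ranking that survived clean negatives, matching extractions and bootstrapping could arise from the unobserved linkage, since short reads rarely span both sites. For single-site frequencies p and q, however, the double-mutant frequency must lie between max(0, p + q − 1) and min(p, q). Two mutations at 98% must occur together in 96–98% of genomes, and if either is below 1%, so is the double mutant. Substantial error therefore requires samples with both sites at intermediate frequencies, which are unusual here. Comparing rankings at both bounds would expose any exceptions.

Bootstrapping would also preserve associations caused by shared ancestry or by the same drug selecting two mutations independently. Either could explain an individual pair, but would alter the reason for its association without making the association false.

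The top gag–protease pairs can thus be read as covarying across this cohort, mainly among patients' dominant viral sequences, with the familiar resistance pairs supporting the method. Because mutual information has no sign, co-occurrence should be distinguished from exclusion by comparing the joint frequency with the product of the cohort's single-site frequencies. Enriched pairs are reasonable candidates for compensation or joint resistance, although demonstrating either requires fitness or susceptibility measurements.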